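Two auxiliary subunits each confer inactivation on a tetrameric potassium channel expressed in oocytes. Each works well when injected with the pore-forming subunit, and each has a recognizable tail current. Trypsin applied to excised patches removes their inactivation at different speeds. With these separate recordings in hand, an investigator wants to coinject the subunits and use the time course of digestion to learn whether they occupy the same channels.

The usual approach is to inject equal amounts and assume that each subunit fills half the sites, but potency alone does not predict success in competition. In BK channels, equimolar human β2 and mouse β3a look essentially like β2, although β3a expresses well by itself and inactivates two to three times faster. A model given the injected ratio therefore starts from the wrong composition.

1. Suppose that incorporation is proportional to dose times a relative efficiency. Doses Q2 of β2 and Q3 of β3a then carry weights sQ2 and Q3, making the β2 share p = sQ2/(sQ2 + Q3).

2. The shares are equal when Q3/Q2 = s. Since s is around four or higher for this pair, use 4-, 8-, 12- and 24-fold β3a excesses, with β2:α near 1:1. Keep s constant by using one oocyte batch and the same cRNA stocks, prepared together.

3. Tail size cannot settle the arrangement, so measure recovery from inactivation. Alternate timed exposures of inside-out patches to 0.05 mg/ml trypsin in zero calcium with steps to +160 and then −160 mV in 10 µM calcium. Define f as steady current relative to that after complete digestion.

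4. Any surviving domain can inactivate a channel, so n independently cut domains give f = [1 − exp(−t/τ)]^n. Fit this to each subunit alone, checking that n is near four and that the time constants differ. The survival probabilities are a = exp(−t/τ2) and b = exp(−t/τ3).

5. Under random mixing, a site retains its domain with probability pa + (1 − p)b. All four are cleared with probability f = [1 − pa − (1 − p)b]^4.

6. Under segregation, the two populations add, giving f = p(1 − a)^4 + (1 − p)(1 − b)^4.

7. Only s remains unknown. Fit it globally for each model, and favor the model whose residuals stay small at every ratio.

Agreement with mixing does not prove independence. Because the bias has no known cause, titrate afresh for any other subunits, species or expression system.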